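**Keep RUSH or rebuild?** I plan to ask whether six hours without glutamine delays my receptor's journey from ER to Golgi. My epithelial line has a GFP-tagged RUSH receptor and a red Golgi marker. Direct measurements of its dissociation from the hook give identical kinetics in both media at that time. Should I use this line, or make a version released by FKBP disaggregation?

**Best answer.** Your timing includes an artificial starting step, and such steps can create the very result being sought. Likewise, an antibody that binds a gene reporter itself will appear to validate it, whether or not expression is faithful.

For RUSH to mislead that way, treatment must alter release, making every hooked cargo look slow. Your dissociation measurements exclude that, and your claim concerns just one receptor.

Use the existing line. Add biotin in each condition's own medium, image every minute until Golgi intensity peaks, and compare half-times. Begin with 20 cells per condition in three independent experiments, and report the ratio for this receptor.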